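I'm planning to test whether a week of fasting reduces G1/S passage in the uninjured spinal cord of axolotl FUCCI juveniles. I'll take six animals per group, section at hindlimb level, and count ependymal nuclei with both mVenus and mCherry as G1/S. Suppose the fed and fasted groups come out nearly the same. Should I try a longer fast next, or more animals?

Before either, ask whether everything in your counted class is the same thing. A signature assumed to be exclusive can gather in a second population, inflating the total and masking changes in the first. Immunologists meet this in the mouse abdominal cavity, where the macrophage marker CD115 also appears on apparent dendritic cells, and a further stain is needed to divide them.

In axolotl FUCCI, the two colours can coincide at G1/S and again at G2/M, possibly because the Cdt1 probe stops being degraded after S phase. Your unsynchronized cord may contain both groups. If fasting reduced one while cells lingered in the other, you could wrongly conclude that it did nothing. Not every lab sees this overlap, so test for it.

Repeat the comparison with EdU present until fixation. A brief pulse would miss both groups, as one hasn't detectably started replication and the other has finished. Exceed G2 plus M, roughly nine hours in cord. Count condensed mitoses separately, then call unlabelled double positives G1/S and labelled ones G2/M. In both diet groups, confirm that mitoses are labelled and mVenus-only nuclei essentially aren't, before comparing the corrected fractions.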